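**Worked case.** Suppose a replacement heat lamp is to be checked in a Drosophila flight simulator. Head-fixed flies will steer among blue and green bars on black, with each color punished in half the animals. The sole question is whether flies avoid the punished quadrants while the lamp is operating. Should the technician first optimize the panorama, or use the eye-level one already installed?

An innate color bias might mimic avoidance, but punishing each color equally often cancels it. The remaining issue is that restraint confines the cues to one level of the retina, and visible cues are not remembered equally well at every level. On black, eye-level colors can leave almost no preference once the heat stops. Memory experiments therefore start with them about 20° higher, although the reason for the benefit is unknown.

To mislead anyone, however, this effect needs a measurement of memory. The technician is measuring behavior with the heat on, and even flies that show no later memory avoid heat during training. These animals may well retain nothing and still answer the question. The technician should keep the installed panorama, run the usual training blocks, and compare time spent in safe and heated quadrants.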